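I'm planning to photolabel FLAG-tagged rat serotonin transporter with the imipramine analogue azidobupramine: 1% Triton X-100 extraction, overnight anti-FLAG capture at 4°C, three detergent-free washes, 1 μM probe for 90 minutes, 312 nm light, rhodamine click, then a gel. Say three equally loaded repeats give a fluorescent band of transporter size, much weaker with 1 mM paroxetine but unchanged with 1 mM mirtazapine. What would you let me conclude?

My first thought is about the state of the transporter after Triton, a night on beads and detergent-free washes. It could lose supporting lipids and partly unfold, exposing greasy surfaces that pick up probe. To explain the band, though, those surfaces would have to supply most of the signal, and I would expect such labelling to be largely indifferent to competitor. Here most of it disappears with paroxetine and none with mirtazapine. Damaged protein could account for the residual fluorescence, but it is a less likely source of the blocked portion.

Next I wonder about using 1 mM competitor, which is over a million times paroxetine's dissociation constant at native transporter. At that level it could occupy weak secondary sites or disturb the remaining detergent and lipid. Mirtazapine, another lipophilic amine but with little transporter affinity, argues against a general hydrophobic drug effect, although it is less fully charged and so is an imperfect match. The concentration mainly limits how precisely I can name the site.

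Could paroxetine simply shade the sample? It would have to absorb most of the light, but 312 nm lies on the tail of its absorption, and the path through a small sample is only millimetres. Mirtazapine also absorbs in this region and does nothing, so I would dismiss that.

I would let you conclude that azidobupramine covalently labels the captured transporter in a paroxetine-sensitive way, most likely through specific binding at an antidepressant site. That assumes the band tracks with FLAG and is absent from mock-transfected and unirradiated samples. I would not yet let you claim an affinity, an attachment site or identical behaviour in intact membranes. To assign the labelling to the high-affinity site, I would titrate paroxetine downwards and look for protection persisting at roughly 0.1 to 1 μM.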